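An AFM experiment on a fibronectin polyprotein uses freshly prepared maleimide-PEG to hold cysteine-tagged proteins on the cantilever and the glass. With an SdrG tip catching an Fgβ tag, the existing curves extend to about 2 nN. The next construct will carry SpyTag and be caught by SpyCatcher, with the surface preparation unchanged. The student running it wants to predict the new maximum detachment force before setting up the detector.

Start from what ends a curve. Links in series bear equal tension, so approximately

F(detach) = min(F(handle), F(tip anchor), F(glass anchor)).

If the anchor terms were constants, a covalent handle could only help. However, each maleimide-thiol adduct starts at a lower strength, F(closed), and reaches a higher one, F(open), when its succinimide ring hydrolyzes. Tension promotes that reaction.

A reversible handle releases and leaves its anchors to be stretched again, especially on the tip. Its best curves therefore approach min(F(SdrG), F(open)).

A covalent tether is broken on its first pull, with little time to hydrolyze. Its curves end near F(closed), even if only one ring remains shut.

Since F(closed) can lie below both F(SdrG) and F(open), predict a maximum under the present 2 nN, and keep the current cantilever and detector range.

This mechanism is inferred from limited evidence and does not fix the size of the drop. Measure that in a pilot, comparing medians and upper percentiles of fingerprinted single tethers at equal loading rates. Then pre-hydrolyze both ends of the same construct, where a rise would support the explanation.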